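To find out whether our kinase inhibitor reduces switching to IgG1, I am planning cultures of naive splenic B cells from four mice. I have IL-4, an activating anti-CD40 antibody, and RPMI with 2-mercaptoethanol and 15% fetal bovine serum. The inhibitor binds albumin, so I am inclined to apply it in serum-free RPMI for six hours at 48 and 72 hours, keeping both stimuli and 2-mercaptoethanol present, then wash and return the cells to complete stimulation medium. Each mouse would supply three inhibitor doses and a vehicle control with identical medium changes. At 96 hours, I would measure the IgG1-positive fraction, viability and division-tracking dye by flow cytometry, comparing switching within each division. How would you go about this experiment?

Taking serum away frees the inhibitor from albumin, but it also removes lipids and survival factors, so our first concern is whether the cells will tolerate it. By 48 hours they will be activated blasts, receiving strong survival signals from anti-CD40 and IL-4. Both stimuli remain present, as does the 2-mercaptoethanol that supports cystine uptake, while RPMI supplies glucose and amino acids. Six hours may slow them somewhat, but the vehicle cultures experience the same interruption, and we are measuring viability.

The washes also remove secreted factors, break up clusters and lose some cells. Returning the cultures to complete stimulation medium restores the signals that drive IgG1 switching, however, and handling is identical across doses. Likewise, anything in 15% serum that alters baseline switching is shared by all four conditions from each mouse, so it should not masquerade as a dose response.

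The inhibitor could slow proliferation or kill cells, especially without albumin to buffer it. Since switching rises with division number, slower cycling alone would lower the overall IgG1-positive fraction. Comparing within each division addresses that, while three doses and the viability stain help distinguish reduced switching from toxicity. Each mouse provides its own control, giving us four paired biological replicates.

That leaves timing, since treatment covers only twelve of the 96 hours. Those hours are well placed, because AID is strongly expressed by about 48 hours and much of the switching follows over the next two days. With blasts dividing every eight hours or so, each pulse covers much of a cell cycle, and the final 18 hours allow changes in recombination to appear at the surface. The result will describe inhibition during those windows, with initial activation left undisturbed.

We can be reasonably confident that this design gives an interpretable comparison, because the matched medium changes, viability measurement and division tracking already cover the plausible alternative explanations. We should go ahead with the experiment as planned.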